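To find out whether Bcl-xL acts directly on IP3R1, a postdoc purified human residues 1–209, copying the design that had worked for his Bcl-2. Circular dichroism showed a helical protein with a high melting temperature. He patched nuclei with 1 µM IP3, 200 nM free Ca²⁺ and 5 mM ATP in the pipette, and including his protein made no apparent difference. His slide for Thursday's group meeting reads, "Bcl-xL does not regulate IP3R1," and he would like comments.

The slide claims more than the recordings support. Ending at residue 209 removes the membrane anchor, which purified Bcl-xL seems to require for inhibition even though Bcl-2 does not. The circular dichroism offers no reassurance, because shortened Bcl-xL can fold well, melt later than the whole protein and still fail on membranes.

He should make residues 1–233 with an N-terminal His6 tag and confirm the tail by intact mass or isoelectric focusing. Protein clipped in bacteria still binds nickel and can look normal on SDS-PAGE. If his is clipped, he can purify from inclusion bodies.

Next he should show that it suppresses liposome dye release driven by 100 nM Bax and 20 nM Bim, titrating from 8 to 500 nM. He can then repeat his patches with 0.1, 0.3 and 1 µM, alongside vehicle, the 1–209 protein and purified anchorless Bcl-2 as a positive control.

If 1–209 is the only inactive protein, the slide should say that inhibition requires the anchor in this assay. The existing channel evidence is slim, so his own comparison matters.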